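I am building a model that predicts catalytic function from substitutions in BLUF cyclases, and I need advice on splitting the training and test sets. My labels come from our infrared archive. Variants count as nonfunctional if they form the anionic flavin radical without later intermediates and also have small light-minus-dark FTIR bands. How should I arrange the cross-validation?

Fix the labels first, because some "nonfunctional" variants could be efficient enzymes. Pulses can miss low-yield activation that accumulates in steady light, while FTIR subtraction hides protein already active in darkness. Their agreement therefore cannot establish inactivity, and the error rate is unknown.

Mark those entries as unmeasured. Assay each beside wild type in darkness and continuous light, varying ATP to obtain kcat, KM and kcat/KM. Start with any whose visible flavin band shifts even slightly red under sustained illumination, but test them all. Then relabel from the rates and split by substituted position.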